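Calcium imaging is meant to show how inner-ear hair cells respond when their mechanical sensing stops. The cytosol dims, but the upper cell body stays bright, probably from dye caught in organelles. Measuring both together understates the fall.

Mapping a visual neuron with flickering bars is meant to explain its preferred direction of motion. Each bar stimulates many inputs at once, however, so differences in their shapes vanish into the sum. Both methods lose detail by merging unlike contributions.

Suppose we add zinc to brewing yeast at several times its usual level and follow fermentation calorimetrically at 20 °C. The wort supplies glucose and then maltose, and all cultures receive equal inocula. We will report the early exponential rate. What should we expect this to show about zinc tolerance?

Here again one figure represents several responses, so a selective effect can shrink or disappear.

| Role | Hair cell | Neuron | Yeast |
|---|---|---|---|
| Summary | Overall brightness | Summed response | Early rate |
| Merged parts | Upper zone, cytosol | Individual inputs | Maximal rate, nutrient saturation |
| Possibly missed | Calcium fall | Input shapes | Offsetting shifts |

The early rate also omits maltose growth altogether. We can't predict zinc's action, but if it mainly harms maltose growth or causes offsetting shifts, expect tolerance to be overstated.

Near-normal initial growth can accompany a greatly altered later phase, or compensating changes in maximal rate and affinity. To find out, record the whole fermentation and plot heat flow against cumulative heat. Split it into consecutive phases, leaving out transitions and any tail where heat no longer tracks biomass. Fit maximal rate and apparent nutrient affinity for each phase, and report both relative to the matching control phase.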